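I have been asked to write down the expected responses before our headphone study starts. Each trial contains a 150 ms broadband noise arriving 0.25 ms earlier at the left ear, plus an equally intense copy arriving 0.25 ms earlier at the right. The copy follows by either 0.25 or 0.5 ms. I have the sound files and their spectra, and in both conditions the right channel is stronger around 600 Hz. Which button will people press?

My instinct is to write "right" twice, but one frequency region cannot settle this. I need to know whether the whole spectrum agrees. With delay D and interaural time difference T, the left gain is 2|cos(πf(D+T))| and the right gain is 2|cos(πf(D−T))| at frequency f.

At 0.25 ms, the right gain is always 2. That ear is never weaker, so I predict right.

At 0.5 ms, the right ear wins at 600 Hz, the left wins near 1,300 Hz, and they keep trading places. Such alternation seems to pull very little, so I predict left, the leading side.

Why should the lead win when long-term phase is neutral? Within each cochlear band, momentary timing tends to point to the lead as the envelope climbs, and listeners plausibly emphasize those moments. To model that, I will filter into gammatone bands from 0.2 to 1.5 kHz, standardize each envelope's slope to z, and weight momentary time differences by the product of both ears' 1/(1+exp(−z)). The mechanism is unproven, and angles would need calibration.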